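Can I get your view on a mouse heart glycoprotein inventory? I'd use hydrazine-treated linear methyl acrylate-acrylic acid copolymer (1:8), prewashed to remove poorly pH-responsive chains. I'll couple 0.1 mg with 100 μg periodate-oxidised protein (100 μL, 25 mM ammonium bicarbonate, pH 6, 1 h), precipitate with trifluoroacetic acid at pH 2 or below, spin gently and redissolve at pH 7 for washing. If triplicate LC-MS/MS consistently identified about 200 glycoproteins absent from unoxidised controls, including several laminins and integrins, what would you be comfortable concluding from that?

The unoxidised control shares the polymer and acid treatment, but carries little attached protein, so precipitation losses need not cancel. Bound glycoprotein could keep some chains soluble. However, the polymer is mostly acrylic acid units, which are protonated at pH 2, and poorly responsive chains have already been removed. Recovering about 200 glycoproteins repeatedly would itself exclude wholesale failure. Selective loss of heavily glycosylated conjugates remains possible, but would shorten the list without creating false entries.

Background binding may not cancel perfectly either, since oxidised glycoproteins can crosslink to neighbours or bring associated subunits down with them. This could explain individual identifications, particularly within disulfide-linked laminin trimers. It is unlikely to explain most of the list, and laminins and integrins are themselves well-established glycoproteins expected in heart.

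The result would support reproducible, oxidation-dependent enrichment of about 200 mouse heart glycoproteins, including matrix and adhesion proteins. It is a partial inventory, so absence means little, and it does not establish abundance, cell of origin or glycan structure. Claims of a new glycoprotein or a particular site would need peptide-level evidence, such as PNGase F-dependent sequon deamidation or intact glycopeptide spectra.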